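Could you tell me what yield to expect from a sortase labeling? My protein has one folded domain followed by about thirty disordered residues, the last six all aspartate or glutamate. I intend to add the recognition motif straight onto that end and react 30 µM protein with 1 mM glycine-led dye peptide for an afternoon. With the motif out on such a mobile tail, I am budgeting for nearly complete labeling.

Allow for partial labeling until you have measured it, because a mobile tail does not guarantee a fast reaction. When the motif directly follows the acidic end of the 35-residue disordered segment of villin 4, ligation is still unfinished after four hours, probably owing to the adjacent acidity. Your tail may behave differently, but its ending makes this a risk worth checking. Here is how I would proceed.

First, decide how much labeled protein you need and whether you can remove the unlabeled remainder.

Second, run a small reaction with the actual dye peptide at 1 mM, using your intended enzyme, buffer and temperature. Stop samples at 30 minutes and four hours. Record intact mass spectra, and estimate conversion by dividing the product signal by the combined product and starting protein signals.

Third, keep your design if it converts well enough. Even a slow reaction will do if it supplies enough product and you can separate it.

Fourth, if it falls short, try a spacer between the last acidic residue and the motif. For the villin fusion, a single glycine brings conversion above 90% within four hours, while two G4S linker repeats take it to completion within half an hour. Those times apply at room temperature with 50 µM substrate, 10 µM SrtA7M and 10 mM triglycine, in 20 mM PIPES pH 6.8 with 50 mM NaCl. That is a 200-fold excess of partner against your roughly 30-fold, so take your incubation time from your own samples.

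Fifth, run the new construct beside the original. An increase in speed implicates the junction. If even the double repeat makes no difference, turn to the enzyme, dye peptide or reaction conditions.

Start with the small reaction. If you need to reclone, choose the glycine to stay near the native sequence, or the double repeat if time matters more.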